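Dear student,

A splice aligner's task is to discover which pieces were cut out of an RNA. Occasionally it splits an imperfect read between similar repeats and invents a cut. With enough reads, these inventions recur and look convincing.

Marker scans in hybrid yeast seek stretches where one parent's DNA was lost. Real losses are rare and markers numerous, so false short stretches, probably genotyping errors, pad the total. Each method mistakes its own occasional failures for biology.

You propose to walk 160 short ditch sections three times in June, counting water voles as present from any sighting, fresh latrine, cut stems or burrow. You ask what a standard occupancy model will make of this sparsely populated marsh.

You too will sift many negatives while believing every positive. Empty ditches are your ordinary reads and markers, and abandoned burrows or stems cut by field voles are your miscalls. I suspect that the voles will seem more widespread than they are. Finding the same burrow again won't settle it.

Keep a column for each sign, and decide beforehand which observations are beyond dispute. A close, clear view within the section might be, but a brown shape diving is ambiguous. Estimate true and false detection probabilities for each sign, holding the false rate at zero for indisputable records so that the two can be distinguished. Then compare a fit that forbids all false detections. If I am right, it should give higher occupancy.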